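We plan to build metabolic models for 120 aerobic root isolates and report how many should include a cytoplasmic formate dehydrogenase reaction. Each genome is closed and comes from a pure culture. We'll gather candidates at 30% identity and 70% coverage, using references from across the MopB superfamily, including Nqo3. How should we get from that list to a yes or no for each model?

Contaminating contigs are the usual fear in model building, but closed genomes from pure cultures take care of that.

The harder part is turning family resemblance into a reaction. Proteins often keep their shape after losing their chemistry, and a search barely penalizes the missing residue that gives them away. In your isolates, the Nqo3/NuoG subunit of complex I is such a protein. Mistaking it for formate dehydrogenase would give a model a source of NADH that the organism may not have.

Taking each candidate's best match won't prevent that, even with Nqo3 on offer. Make the metal ligand a condition for every call, whatever its score. Work from nucleotide sequences, since annotations often cut selenoproteins short, and align the full translations with characterized enzymes and Nqo3. Identify the ligand from an enzyme structure, taking care not to pick an iron-sulfur cysteine, and require cysteine or selenocysteine there. Next, look at the neighbours: complex I genes indicate NuoG, while formate dehydrogenase partners support the enzyme.

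Leave ambiguous candidates unresolved and give your total with and without them. For strains that pass, enter the reaction as putative, since the ligand alone proves neither substrate nor direction.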